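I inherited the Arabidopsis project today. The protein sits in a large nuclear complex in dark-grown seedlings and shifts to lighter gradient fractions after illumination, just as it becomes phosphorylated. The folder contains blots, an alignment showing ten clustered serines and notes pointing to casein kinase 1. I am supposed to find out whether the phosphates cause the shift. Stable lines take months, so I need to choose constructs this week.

The natural first move is ten alanines, with smaller mutants later if something breaks. But those serines might also hold the protein in the complex. Changing them all could let it leave without phosphate, and normal gradients would make me abandon a correct idea.

I'll therefore transform the conserved serines spaced three apart as their own alanine mutant, alongside overlapping pairs, the full mutant and wild type. Whichever stays bound best in light gets followed up. The precedent is slim, so I'll check any suspected loosening with salt washes.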